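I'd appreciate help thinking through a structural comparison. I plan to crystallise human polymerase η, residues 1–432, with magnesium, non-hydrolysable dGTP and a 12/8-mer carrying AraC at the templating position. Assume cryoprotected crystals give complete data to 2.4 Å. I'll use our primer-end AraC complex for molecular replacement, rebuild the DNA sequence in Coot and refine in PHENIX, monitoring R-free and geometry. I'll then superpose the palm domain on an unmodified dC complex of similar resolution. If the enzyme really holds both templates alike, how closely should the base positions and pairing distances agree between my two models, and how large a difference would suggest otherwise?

The first thing to consider is how much of your AraC position could be inherited from the model. Calculated phases do favour what you build, but your search model has its AraC at the primer end, so it supplies no arabinose conformation at the templating site. One nucleotide is also a tiny part of the scattering, and at 2.4 Å the remaining structure should phase it well. A base misplaced by around an ångström should leave difference density. Bias could conceal a few tenths of an ångström, but hardly a substantial rearrangement. An omit map lacking the templating residue and incoming nucleotide will confirm this.

The reagents have side effects too. The non-hydrolysable linkage can slightly alter phosphate and magnesium coordination, while cryoprotectant and cooling can shrink the cell and nudge the domains. These would need to move the nascent pair by over half an ångström to mislead you. That is unlikely for a stacked, hydrogen-bonded pair after palm superposition, provided the dC complex has a comparable nucleotide, metal and crystal form.

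Finally, the restraints act on the sugar. Ribose restraints would impose the wrong C2′ chirality, so carry over the correct arabinose dictionary, and leave base-pair restraints off the pair you are measuring. Sugar pucker will be less certain than base position at this resolution.

If the enzyme holds both templates alike, I would expect the bases to superpose within roughly 0.3 to 0.5 Å, given coordinate errors of roughly 0.2 to 0.3 Å in each model. Watson–Crick distances should be about 2.8 to 3.0 Å and agree within roughly 0.2 to 0.3 Å. A concerted base shift approaching 1 Å, a pairing distance beyond about 3.5 Å, or a clearly different pairing geometry would suggest a real difference if the omit density supports it. Your plan is sound for that comparison.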